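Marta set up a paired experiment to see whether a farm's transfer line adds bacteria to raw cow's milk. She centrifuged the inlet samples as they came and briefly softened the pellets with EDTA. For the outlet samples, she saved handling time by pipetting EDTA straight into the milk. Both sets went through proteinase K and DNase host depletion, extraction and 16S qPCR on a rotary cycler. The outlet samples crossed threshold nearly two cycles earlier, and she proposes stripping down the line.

It is usual to count two preparations as equivalent when both contain ample EDTA, but that overlooks what centrifugation does to untreated milk. Casein compacts with the cells into a clot, and a short soak afterward is a poor substitute for preventing it. Leftover casein probably hampers proteinase K during depletion.

Marta's inlet samples could therefore read three- to fourfold low from handling alone. The signal ratio is (1 + E)^ΔCt, where E is amplification efficiency, so her gap of nearly two cycles is almost fourfold when E is near 1. Preparation could explain all of it.

She should resample both ends and give every 45 mL portion 3 mL of 0.5 M EDTA (pH 8.0) plus 2 mL TE before any centrifugation. After 20 minutes at 13,000 × g and 4 °C, she should confirm that the pellets are unclotted and process them identically.

The size of this handling effect rests on limited evidence. Preparing replicate portions of one inlet sample both ways would show its size in her hands. The line can wait until then.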